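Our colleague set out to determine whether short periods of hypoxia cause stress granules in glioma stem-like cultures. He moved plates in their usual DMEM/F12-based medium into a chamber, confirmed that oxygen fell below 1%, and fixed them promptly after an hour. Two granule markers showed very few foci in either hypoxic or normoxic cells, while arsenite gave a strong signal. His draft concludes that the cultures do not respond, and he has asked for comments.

Testing cells in the medium they grow in is what nearly anyone would do first, but it cannot support so broad a conclusion. DMEM/F12 supplies roughly 0.5 mM sodium pyruvate, an ingredient that can prevent granule assembly under hypoxia. The arsenite control establishes only that he can detect granules.

I recommend repeating the exposure after rinsing the cells and giving them about an hour in serum-free, high-glucose DMEM containing glutamine but no pyruvate. He should remove half the medium just before a ten-minute flush, reflush halfway through the hour, and keep his prompt fixation.

Because support for the effect is still slim, he should also run his original medium and the replacement supplemented with 1 mM pyruvate, pairing all three with normoxic controls. Restoring pyruvate distinguishes its influence from the loss of supplements. Each condition needs triplicate counts of dual-marker cytoplasmic foci, covering at least 100 cells in around ten fields.

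For now, the draft can say only that few granules formed in medium containing about 0.5 mM pyruvate.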